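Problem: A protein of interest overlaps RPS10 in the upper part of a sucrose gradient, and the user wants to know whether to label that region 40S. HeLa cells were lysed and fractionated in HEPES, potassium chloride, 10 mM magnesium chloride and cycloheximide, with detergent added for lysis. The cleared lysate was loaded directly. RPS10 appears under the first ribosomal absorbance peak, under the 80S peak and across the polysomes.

Solution: Label the region 40S. RPS10 becomes misleading when ribosomes are dissociated with EDTA, which at about 30 mM appears to strip it from human small subunits and leave it at the top of the gradient. Subunits must then be located by their rRNA. This sample stayed in magnesium without a chelator, so RPS10 remains a suitable marker for 40S subunits, 80S ribosomes and polysomes. Align the blot with the absorbance trace as usual, and report that the protein cosediments with the 40S peak.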